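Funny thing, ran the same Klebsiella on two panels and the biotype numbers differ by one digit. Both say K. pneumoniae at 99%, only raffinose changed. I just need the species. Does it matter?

No, it doesn't matter. Report it as Klebsiella pneumoniae, with no need for a third panel.

The biotype number is just the reaction pattern written as a code, so one changed well changes one digit. K. pneumoniae is normally raffinose positive, and a small difference in inoculum or incubation time can leave a well just short of the reading threshold. The identification rests on the whole pattern, which gave you 99% both times. That single difference isn't evidence of a second strain, either.

If your record needs a biotype number, use the one from the panel you're reporting and note that the other agreed on species.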